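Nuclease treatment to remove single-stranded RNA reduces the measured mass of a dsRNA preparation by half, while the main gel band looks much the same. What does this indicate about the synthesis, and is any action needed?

Most likely, about half of what you measured was never duplex. The usual reason is that one strand was made in excess, leaving the surplus unpaired alongside short abortive transcripts. These absorb strongly at 260 nm but stain weakly or spread down the lane, so removing them barely changes the main band. That is common, and if the treated material is clean and plentiful enough, no repair is needed. Use it, and base doses on the concentration after treatment and cleanup. Any earlier doses based on the untreated reading may have been about twofold too high as estimates of dsRNA.

Two other things can produce the same result. Leftover nucleotides may have inflated the first reading and then been removed by the cleanup after digestion. Alternatively, the cleanup may have lost real duplex, since a twofold change is easy to miss in a bright band.

To tell these apart, take equal aliquots through the procedure with and without nuclease, then measure both and run twofold dilutions beside the starting material, loading equivalent fractions. A drop only with nuclease points to single-stranded RNA. A drop in both with the band preserved points to nucleotides, while a weaker band in both means poor recovery, often from an overloaded column. If the band weakens only with nuclease, the digestion is too harsh. RNase A attacks duplex in low salt, so keep NaCl at about 0.3 M or switch to RNase T1.

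If you need better yield, first try annealing before digestion, since complementary strands may simply have failed to pair. Heat to 75 °C for five minutes and cool slowly to room temperature. If that doesn't help, transcribe the strands separately, clean and quantify them, and mix equimolar amounts in 10 mM Tris, 100 mM NaCl and 1 mM EDTA before heating to 90 °C for two minutes and cooling slowly. For routine knockdowns, doubling the reaction volume is often less work.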